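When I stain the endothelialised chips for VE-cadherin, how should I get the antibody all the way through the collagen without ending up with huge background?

Deliver the antibody through the vessel lumens. VE-cadherin is on the cells lining them, so you don't need to saturate the collagen, and loading the gel with antibody is a major source of background.

I would start with this, using gentle gravity flow and never letting the channels empty:

- Rinse with warm PBS containing calcium and magnesium, since the junctions come apart without calcium. Fix with 4% paraformaldehyde for 15 to 20 minutes, then wash three times.
- Permeabilise with 0.1 to 0.2% Triton X-100 for 15 minutes.
- Block for one to two hours in 2% BSA with 5% serum from the secondary antibody's host species.
- Add primary in blocking buffer at your usual monolayer dilution, typically 1:100 to 1:200, and rock overnight at 4 °C. Start with unequal reservoir levels so that it actually flows through.
- Wash five or six times over at least four hours in PBS with 0.1% Tween 20.
- Add a highly cross-adsorbed secondary at about 1:500, with DAPI, for two to three hours at room temperature. A far-red dye helps avoid collagen autofluorescence.
- Repeat the washes and leave the last one overnight, because antibody leaves the gel slowly.

Spin the diluted antibodies at over 10,000 g for ten minutes and use the supernatant, as aggregates lodge in collagen and make bright specks.

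Run one chip without primary. If its gel glows too, halve the secondary and wash longer. If only the fully stained chip has background, reduce the primary. A directly conjugated primary is a good alternative when secondary background persists, although it is usually dimmer.

For blind-ended sprouts or cell-plugged channels, you do depend on diffusion, so allow 24 to 48 hours per antibody at 4 °C, with equally long washes. Adding phalloidin helps you judge the result: if actin is crisp where VE-cadherin fades, suspect antibody access or immature junctions, whereas both fading with depth points to the optics.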